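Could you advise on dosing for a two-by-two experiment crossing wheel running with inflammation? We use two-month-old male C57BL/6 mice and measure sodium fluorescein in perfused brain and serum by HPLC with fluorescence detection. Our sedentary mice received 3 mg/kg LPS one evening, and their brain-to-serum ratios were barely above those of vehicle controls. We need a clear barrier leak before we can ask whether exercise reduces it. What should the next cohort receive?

The usual move is a bigger injection, but around 5 mg/kg can kill mice while producing only some leak. A single dose may offer no useful window, whichever instrument reads the fluorescein.

Instead, give 2 mg/kg intraperitoneally one hour after lights-off on two consecutive days, using a 12-hour light/dark cycle. Inject fluorescein 24 hours after the second dose. Expect consistent leak with very few deaths.

Results differ between laboratories, so confirm survival and separation from time-matched vehicle controls in a few sedentary mice before filling all four groups.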